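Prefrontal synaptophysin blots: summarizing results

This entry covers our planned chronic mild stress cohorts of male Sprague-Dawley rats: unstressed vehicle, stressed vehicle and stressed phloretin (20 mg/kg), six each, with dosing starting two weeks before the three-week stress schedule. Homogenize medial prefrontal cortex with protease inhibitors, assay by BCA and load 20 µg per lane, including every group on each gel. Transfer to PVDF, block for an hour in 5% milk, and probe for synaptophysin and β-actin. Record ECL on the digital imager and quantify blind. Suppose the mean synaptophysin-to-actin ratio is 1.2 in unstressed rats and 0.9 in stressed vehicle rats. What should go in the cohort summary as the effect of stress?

Let's start with the arithmetic: 0.9 divided by 1.2 is 0.75, a 25% drop. Now we imagine that this proves wrong despite equal loads, balanced gels and blind scoring, and ask which step those precautions could have missed.

One candidate is the conversion of protein into band intensity. Both proteins are abundant in cortex, and at 20 µg their signals can start to flatten even without saturated pixels. If actin flattens, we lose some correction for loading, but we have already matched loads by BCA, so we mainly add scatter. If synaptophysin flattens, the true drop is somewhat larger than the measured one. To create a false decrease, we would need something like a consistent underloading of stressed samples by a quarter or more, hidden by a flat actin signal. That is unlikely with the same tissue, assay and gels. Modest compression is plausible, but it would leave the finding intact.

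We should also consider the denominator. Actin would have to rise by a third in stressed rats to explain the entire change. Stress can remodel dendritic spines, but a rise that large in total actin per microgram of homogenate is improbable, and we would probably see it in the raw bands.

So we enter that chronic mild stress lowered actin-normalized synaptophysin signal in medial prefrontal cortex by about 25% relative to unstressed vehicle rats (0.9 versus 1.2, six rats per group), with the confidence interval from the individual animals. That is a sound semiquantitative summary. We would need a dilution series of pooled lysate only if we wanted to treat 25% as a precise change in protein amount.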